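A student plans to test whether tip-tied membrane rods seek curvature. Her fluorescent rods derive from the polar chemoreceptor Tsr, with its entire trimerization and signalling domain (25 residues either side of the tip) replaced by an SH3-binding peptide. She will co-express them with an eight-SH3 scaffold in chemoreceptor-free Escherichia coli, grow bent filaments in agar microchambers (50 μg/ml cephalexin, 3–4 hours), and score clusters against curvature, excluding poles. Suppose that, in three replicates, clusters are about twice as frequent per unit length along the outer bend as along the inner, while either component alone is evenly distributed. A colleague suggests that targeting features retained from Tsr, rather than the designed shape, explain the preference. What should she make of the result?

Let's imagine that the shape interpretation proves wrong despite clean controls, and ask what we could have missed. The colleague's route needs a targeting feature that survives in the rod. Native Tsr localization depends on trimers of dimers and their assembly with CheA and CheW, all organized at the tip that she has replaced. There are no other chemoreceptors to carry the rods along, and excluding poles removes polar capture from the score. Most directly, the rods alone contain every retained Tsr sequence and are evenly distributed.

What could that control miss? Clustering might add up a preference too weak to see in single rods. A twofold enrichment needs only about 0.7 kT per cluster, so a few hundredths of kT per rod would suffice across a few dozen rods. We cannot strictly exclude that, but it needs a remaining part of Tsr to distinguish the two side walls, and we have no good candidate in a roughly cylindrical membrane anchor and stalk. Tying the cytoplasmic tips together while the membrane ends stay apart, by contrast, directly creates a cone. Its wide end should favour membrane that curves around the cytoplasm in both directions, as the outer bend does, over the saddle-shaped inner bend. The design therefore predicts the direction observed.

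We might also worry that the outer wall simply offers more membrane. For a cell 1 µm wide bent to a radius of 5 µm, it is roughly 20% longer than the inner wall. That is far short of twofold, and scoring per unit length of each wall already removes it.

She should take the result as good evidence that tying the rods at their tips creates a preference for the outer bend, with the designed shape the likeliest explanation. Retained Tsr targeting is poorly supported. Varying rod length or tether geometry would be a useful extension, but her reading stands.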